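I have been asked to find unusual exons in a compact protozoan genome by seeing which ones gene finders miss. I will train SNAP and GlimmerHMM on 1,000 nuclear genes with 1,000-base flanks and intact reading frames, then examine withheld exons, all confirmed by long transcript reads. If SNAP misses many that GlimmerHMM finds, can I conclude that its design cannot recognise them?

Most people would ask whether the exons are real, but the transcripts settle that. My hesitation is over attributing a difference to the candidates themselves after trying both under just one condition. Anything operating far from its optimum looks inherently weak. The photocatalyst deazaflavin seems second-rate in the DMSO-rich solvent chosen for its iridium competitor, because it decomposes faster there.

My one condition is the flank. The evidence is limited and the effect unexplained, but 1,000 bases can lower SNAP's exon sensitivity by about ten points compared with 250, without hurting GlimmerHMM. Some of my supposedly unusual exons could be casualties of the export.

So I could not draw that conclusion yet. Flank length can be as influential as training set size, and each finder needs its own. I will train both with 250, 500 and 1,000 bases around identical genes, select each program's length on a separate tuning set, and investigate only the withheld exons that are still missed afterwards.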